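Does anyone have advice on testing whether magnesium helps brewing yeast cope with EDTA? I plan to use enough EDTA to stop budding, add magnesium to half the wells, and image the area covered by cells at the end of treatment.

Bracket the EDTA dose, then change every well identically to plain medium after treatment and image again later. Growth during exposure can miss a benefit: in one strain of the chytrid *B. salamandrivorans*, magnesium shows no rescue during five days in 20 µM phenanthroline, yet improves growth four days after removal. That isn't established for yeast or EDTA, so check against your EDTA-only wells.

If both groups regrow equally, use more EDTA; if neither does, use less. Report improved recovery if magnesium pulls ahead afterwards, and no detectable benefit under those conditions if it never does.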